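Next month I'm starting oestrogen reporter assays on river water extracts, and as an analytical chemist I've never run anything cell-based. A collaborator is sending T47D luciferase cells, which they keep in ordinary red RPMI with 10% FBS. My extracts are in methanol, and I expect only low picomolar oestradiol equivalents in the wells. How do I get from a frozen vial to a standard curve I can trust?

Your main job is removing background oestrogen, because ordinary serum and phenol red can swamp a low picomolar signal. Order phenol red-free RPMI and one lot of charcoal-dextran stripped FBS now, and arrange some sterile technique training.

Thaw the vial quickly at 37°C, dilute, spin down and grow in your collaborator's medium with 5% CO2. Allow two to three weeks to expand, test for mycoplasma and freeze backups.

Before assaying, give the cells about a week in phenol red-free medium with 10% stripped serum, changing it every two days. Seed 10,000 per well in white 96-well culture plates with 5% stripped serum, filling the edge wells with buffer. Next day, dose triplicates with oestradiol from 0.03 to 300 pM in half-log steps, keeping methanol at 0.1% throughout. After 24 hours, lyse, add luciferase substrate and read.

Fit a four-parameter logistic curve. Look for an EC50 of a few to about 10 pM, at least fivefold induction and CVs below 20% on three separate days. If the antagonist fulvestrant at 100 nM markedly lowers your blank, extend the withdrawal and check the serum and plastics.

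Run extracts as dilution series alongside procedural blanks, oestradiol spikes and a viability check, since a toxic extract can look deceptively clean.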